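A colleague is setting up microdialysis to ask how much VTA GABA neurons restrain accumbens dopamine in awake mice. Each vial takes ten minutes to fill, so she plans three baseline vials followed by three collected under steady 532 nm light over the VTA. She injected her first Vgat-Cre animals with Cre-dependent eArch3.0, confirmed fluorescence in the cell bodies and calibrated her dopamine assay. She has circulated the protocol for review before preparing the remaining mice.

The most useful change is to prepare those mice with eNpHR3.0. Arch produces large currents, but its suppression of these neurons can wear off within a minute of steady light. Nearly all the dialysate could then come from weakly inhibited animals, understating the effect on dopamine. Fluorescence cannot reveal this. Halorhodopsin, despite its reputation for inactivation, can keep working here for the required 30 minutes.

She should inject about 0.5 µL of Cre-dependent AAV5-eNpHR3.0 per side, wait at least four weeks and deliver about 10 mW through 200 µm, 0.22 NA fibers. Fluorophore-only controls need identical illumination.

Because findings vary among laboratories, she should verify persistence with pilot optrode recordings. Ten-minute vials are too coarse for that purpose. She can calculate 100 × light-on firing / light-off firing in the same behavioral state, using bins of seconds for the first minute and of minutes afterward. Each bin should fall below 100% in Bonferroni-corrected one-sample tests, with late bins about as low as early ones. If she adds recovery vials, she should also record after light offset to check for rebound.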